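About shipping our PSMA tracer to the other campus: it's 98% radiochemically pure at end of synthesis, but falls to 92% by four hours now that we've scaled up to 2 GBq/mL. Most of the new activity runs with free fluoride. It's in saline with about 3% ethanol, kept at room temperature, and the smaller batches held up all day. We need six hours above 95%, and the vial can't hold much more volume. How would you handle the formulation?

I'd add sodium ascorbate, starting at 5 mg/mL, and raise the ethanol to about 7 or 8% by volume. Defluorination that appears only at higher activity concentration is almost certainly radiolysis, and both scavengers fit in your existing volume. Stay below 10% ethanol, subject to your product specification.

Put the ascorbate in the formulation saline so the tracer is protected as soon as it leaves the cartridge. Make it fresh, and hold the pH where your small batches were stable, particularly if the label is a silicon or aluminum fluoride. Adding some to the HPLC collection flask and cartridge rinse also helps, since the activity is very concentrated during trapping.

Split one full-strength batch into your current formulation and the higher ethanol with 5, 10 and 20 mg/mL ascorbate, keeping all at 2 GBq/mL. Test at zero, two, four, six and eight hours, using radio-TLC alongside HPLC because C18 columns can retain fluoride and flatter the result. Choose the lowest level that passes comfortably, then confirm it in three full batches under shipping conditions, rechecking pH, osmolality and the endotoxin assay. Expect a large early UV peak from ascorbate.

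If it's still marginal, divide the batch between two vials and dilute each to 1 GBq/mL. Chilled shipping may help a little, but I wouldn't rely on it alone.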